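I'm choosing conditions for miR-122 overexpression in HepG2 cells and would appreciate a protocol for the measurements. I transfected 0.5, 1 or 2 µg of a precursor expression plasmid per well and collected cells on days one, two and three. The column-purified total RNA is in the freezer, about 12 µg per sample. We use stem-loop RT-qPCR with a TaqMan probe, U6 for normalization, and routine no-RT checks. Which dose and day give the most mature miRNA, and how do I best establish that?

A quick run on those samples could pick the condition with the most leftover plasmid instead of the most miR-122. DNA passes through total RNA columns, and a TaqMan probe does not stop precursor-encoding DNA from being counted. Residual plasmid is likely to vary with both dose and day, so it could produce convincing trends. Your no-RT checks might all look fine, since the DNA yields most of its signal only when reverse transcriptase is present.

1. **Digest every sample.** Each 20 µL reaction needs 5 µg RNA, RNase-free DNase I (4 units), 10× buffer (2 µL), RNase inhibitor (40 units) and water. Allow one hour at 37°C.
2. **Make matched mocks.** Handle a second aliquot identically but leave out DNase. Be sure to cover the highest dose on day one, where I would expect the most carryover.
3. **Stop the reactions.** Supplement with EDTA to 5 mM, inactivate for 10 minutes at 75°C, and transfer to ice.
4. **Equalize the input.** Quantify afresh, prepare 2 ng/µL dilutions, and load 5 µL into each 15 µL RT. Check for constant ΔCt across about 10–20 ng, because more RNA can make the target look lower against U6.
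5. **Measure the distortion.** Calculate ΔCt as target Ct minus U6 Ct, then fold inflation as 2^(ΔCt treated − ΔCt mock). A result within replicate error of one means DNA adds little.
6. **Prove that the digest works.** Assay RNA-free plasmid after the same treated and mock procedures. If treated plasmid still amplifies appreciably, improve the digestion before proceeding.

Choose the dose and day with the lowest treated ΔCt. Mass for mass, plasmid can give anywhere from about the same signal as RNA from overexpressing cells to hundreds of times more. That range rests on only a few assays, so rely on steps 5 and 6 to learn how yours behaves.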